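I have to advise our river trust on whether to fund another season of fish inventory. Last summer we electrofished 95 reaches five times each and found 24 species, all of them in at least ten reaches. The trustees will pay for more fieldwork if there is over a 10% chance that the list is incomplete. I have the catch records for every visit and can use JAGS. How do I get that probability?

A fish enters your records only if it occupies a reach, with probability ψ, and is caught, with probability p per visit. Fit a multispecies occupancy model with added all-zero species and a Beta(0.001, 1) inclusion prior. Richness N sums the inclusion indicators, and your probability is the share of draws exceeding 24.

That share is trustworthy only if the indicators mix, and they mix worst when almost nothing was missed. R-hat for N can pass 1.5 or become infinite despite long runs, while chains trapped at 24 suggest false certainty.

First average [1 − ψ(1 − (1 − p)^5)]^95 over a pilot fit's community distributions. If this missed fraction is negligible, start chains with different numbers of unseen fish included, inspect every trace of N, and judge the hyperparameters separately. Compare the share above 24 across chains and priors.

If sticking persists, tell the trustees that the probability is too unreliable for their threshold. Offer the missed fraction instead, provided the hyperparameters converged, and explain that fish nearly immune to capture remain possible.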